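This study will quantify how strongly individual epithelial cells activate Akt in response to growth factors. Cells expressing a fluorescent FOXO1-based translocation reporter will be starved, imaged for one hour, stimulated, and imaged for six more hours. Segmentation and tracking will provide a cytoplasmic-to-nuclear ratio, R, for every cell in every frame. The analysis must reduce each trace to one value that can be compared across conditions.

We will score Akt in a late window validated with two inhibitors, provisionally 90-360 minutes after stimulation. The initial peak is unsuitable because, in starved MCF10A cells given EGF plus insulin, this readout takes about an hour to become Akt-specific. Other kinases probably contribute to early export. Their contribution arrives with the stimulus, so it survives baseline subtraction and inflates early scores.

1. Each experiment will include unstimulated wells and stimulated wells pretreated with vehicle, MK2206 alone or ipatasertib alone. Both drugs will be titrated to their lowest fully effective doses.
2. Traces from dividing cells will be cut about 75 minutes before the abrupt mitotic fall in R, which reflects cell shape.
3. For each drug, we will compute f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t), where ΔR is the population median change from baseline. We expect inhibited cells to rise briefly and then stay low while vehicle cells remain elevated. That rise alone will not count as drug failure.
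4. The window will open once f remains near zero for both drugs. The one-hour estimate rests on a single reporter design, cell line and stimulus, so our own controls will take precedence. If they are unavailable, we will start at 90 minutes and report the window as unvalidated.
5. Each cell's score will be its median R in the common window minus its median over the hour before stimulation.
6. We will confirm that inhibited cells score near or below unstimulated cells, and that adding inhibitor during the plateau lowers R.
7. We will inspect traces for saturation, since strong stimulation can compress differences for 4-8 hours. If they gather at a ceiling, we will reduce the dose or extend imaging.

Any conclusion about the first hour will rely on a separate measurement of Akt or PRAS40 phosphorylation.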